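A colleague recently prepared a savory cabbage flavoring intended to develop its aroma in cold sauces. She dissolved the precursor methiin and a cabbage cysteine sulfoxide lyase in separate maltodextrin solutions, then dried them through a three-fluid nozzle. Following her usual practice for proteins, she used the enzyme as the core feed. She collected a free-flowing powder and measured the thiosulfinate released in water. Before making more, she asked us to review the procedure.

**Review:** The most useful change is to make the next batch with methiin as the core feed and the lyase outside. Her habit guards against protein damage, but it overlooks the second or so during which enzyme and substrate share a wet droplet. Methiin is small enough to diffuse inward, where the lyase would remain active longest. Any unstable product made there may be gone before the powder reaches a sauce. An enzyme supplied outside should instead be trapped in the early crust.

Detecting thiosulfinate does not show how much was forfeited. She should dry each ingredient alone, blend them at the same loadings, and assay that reference alongside both nozzle arrangements after an hour in water. If her original powder falls short, she should add fresh lyase. A restored yield would indicate too little active enzyme, while an unchanged yield would indicate lost methiin.

For the corresponding garlic reaction, the penalty for enzyme inside is roughly a fifth or more. Diffusion is only the probable explanation, and her lyase may tolerate the surface less well, so her own comparison should settle the choice.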